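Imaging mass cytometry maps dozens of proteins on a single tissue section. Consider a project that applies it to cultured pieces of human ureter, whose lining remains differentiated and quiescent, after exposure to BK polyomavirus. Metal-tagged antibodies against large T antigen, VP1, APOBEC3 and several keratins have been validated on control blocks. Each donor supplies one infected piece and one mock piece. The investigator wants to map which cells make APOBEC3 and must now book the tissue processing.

The signal in such maps arises late, when infected cells become cytopathic and are extruded, and it lies mostly in their virus-negative neighbours. At day 14, viral proteins can be widespread while APOBEC3 is almost undetectable, so successful infection alone is a poor cue for harvesting. Fix both pieces at about day 21. Select regions where VP1-positive cells are leaving intact epithelium, and compare infected, adjacent and distant cells separately with mock tissue. This timing rests on limited evidence, so confirm nuclear inclusions and extrusion on a serial section before imaging.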